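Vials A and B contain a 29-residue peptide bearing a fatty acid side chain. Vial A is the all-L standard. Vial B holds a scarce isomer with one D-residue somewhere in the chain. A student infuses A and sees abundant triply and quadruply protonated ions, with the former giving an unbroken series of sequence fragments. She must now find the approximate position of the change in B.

Question 1. Which precursor should she spend B on?

She should choose 4+. Although reduced proton mobility makes 3+ appealing, that ion can produce every sequence fragment without exposing the site. Only a known central epimer can demonstrate that a charge works, and she should try one if available, because this behaviour has been little tested across sequences.

Question 2. What should she measure and calculate?

She should record about twenty HCD spectra per vial under identical settings, starting at 20% normalised collision energy. She assigns b and y ions within 10 ppm, treats fragment charges separately, and expresses each as a fraction of all matched intensity. For every y²⁺ ion, she calculates B minus A and runs a t-test.

Question 3. How would she interpret a strongest significant gain at y13²⁺, or no gain anywhere?

That ion comes from cleavage after residue 29 − 13 = 16. The favoured cleavage usually falls one or two bonds beyond the D-residue, implicating 15 or 16 within a window of about three residues. No gain would be inconclusive, since detection is established only for central positions.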